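Can a measurement be repeatable and still mislead? Isolated leaf cells left in darkness can hold a chloroplast membrane protein in the organelle's fluid interior, probably for want of the proton gradient that light supplies. Photographing more cells only confirms the wrong location. Repetition cannot expose a delivery failure that every sample shares.

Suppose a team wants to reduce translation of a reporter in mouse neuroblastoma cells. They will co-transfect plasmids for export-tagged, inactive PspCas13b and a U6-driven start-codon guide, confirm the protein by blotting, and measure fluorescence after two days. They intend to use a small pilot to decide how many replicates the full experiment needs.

Here too, something must cross an internal boundary, and only manufacture is checked. Any shortfall in arrivals will pass for feeble activity. The traveller at risk is the guide RNA: in human cells, U6 guides remain largely in the nucleus, whatever tag the protein carries. If mouse cells behave alike, the pilot will understate repression and demand needlessly many replicates.

The team should settle guide export before sample size. A modified U1 cassette makes capped guides that reach human cytoplasm and work better with the same protein. It comprises the U1 promoter, an initial adenosine, the guide, the native downstream region and the 3′ box, with no Sm site or stem-loop 4. Pilot both cassettes with matched non-targeting controls, check guide location by fluorescent hybridisation with Cas13b present, and calculate replicates from the better performer.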